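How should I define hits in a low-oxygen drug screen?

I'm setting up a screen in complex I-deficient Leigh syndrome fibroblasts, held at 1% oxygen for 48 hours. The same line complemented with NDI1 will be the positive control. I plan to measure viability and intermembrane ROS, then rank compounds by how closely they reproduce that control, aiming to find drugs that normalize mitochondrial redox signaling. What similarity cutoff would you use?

Cells rescued by NDI1 can look normal in function and intermembrane ROS while their matrix does the opposite of normal. In mouse glomus cells under acute hypoxia, the enzyme replaces a matrix ROS decline with an increase, conceivably by releasing ROS as reduced ubiquinone piles up. Two days of hypoxia in fibroblasts need not give that result, but your whole ranking depends on what the control represents.

Run a pilot with patient cells, complemented patient cells and healthy fibroblasts. Keep NDI1 out of the healthy reference, as the glomus effect occurs with working complex I too. Express matrix-targeted roGFP without a separate GFP reporter, and read its 400/484 nm excitation ratio before, during and after your actual exposure. Take the hypoxic readings without letting air in. Oxidation raises the ratio, and a closing addition of 0.1 mM hydrogen peroxide checks the sensor.

If the sensor works and complemented cells follow healthy ones, keep your benchmark and readout. If they diverge, record the intermembrane response too, use NDI1 only as a functional control, and score redox hits against healthy cells in both compartments. Set the cutoff after this pilot.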